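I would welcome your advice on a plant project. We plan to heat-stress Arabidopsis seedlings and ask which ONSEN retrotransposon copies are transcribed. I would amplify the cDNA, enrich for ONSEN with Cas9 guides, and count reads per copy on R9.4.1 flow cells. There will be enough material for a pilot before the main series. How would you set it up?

Your reads will come from fresh Cas9 cuts, which accept adapters after the original cDNA ends have been dephosphorylated. For Alu and L1 in amplified human cDNA, that treatment is insufficient, and most pores end up holding adapter. Blocking 3′ ends almost entirely prevents this, and protease raises yield about fourfold, for a combined early gain near fortyfold. Whether plant targets behave alike is an open question.

Make your pilot with dephosphorylation alone and examine the pore states over its first half hour.

If adapter claims much of the flow cell, try both additions. Before dephosphorylating, give 2 µg of cDNA two hours at 37 °C with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer, then heat-inactivate and purify. After cutting, digest with thermolabile protease and inactivate it before tailing and ligation.

If adapter is scarce, leave blocking out. Sequence barcoded portions with and without protease together, and adopt digestion if it yields more. Schedule the pilot now, and prepare the heat-stress series according to its report.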